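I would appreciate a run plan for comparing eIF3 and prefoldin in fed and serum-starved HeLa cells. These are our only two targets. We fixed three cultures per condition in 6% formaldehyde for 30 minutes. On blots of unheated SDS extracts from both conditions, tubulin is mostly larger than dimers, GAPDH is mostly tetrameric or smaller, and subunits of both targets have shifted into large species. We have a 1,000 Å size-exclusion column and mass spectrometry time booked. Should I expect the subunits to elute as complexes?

Yes, expect both to elute as assemblies, with eIF3 ahead of the much smaller prefoldin.

That expectation fails when fixation leaves a complex with too few covalent links to withstand SDS. Complexes in or facing the mitochondrial matrix are a particular concern, and cytosolic markers cannot vouch for them. Both of your targets are cytosolic, however, and your blots already show linking in that compartment and in the targets themselves. You can go ahead with the samples as fixed.

1. Prepare the extracts in 4% SDS, keeping them no warmer than 37 °C, and clear them by centrifugation.
2. Equilibrate the column in 0.2% SDS and run the standards in that buffer. The useful range is approximately 8 kDa to 2 MDa. Denatured, linked complexes need not run exactly at their calculated masses.
3. Load equal amounts of protein, alternating fed and starved samples, and collect across the full separation.
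4. Reverse the crosslinks in the fractions at 95 °C, remove the SDS, digest, and acquire the spectra.
5. Express each peak's apparent mass as a multiple of that protein's monomer mass. Use peaks above about twice monomer mass, and outside the void, to assess interactions.
6. For each complex, take the median of the pairwise Pearson correlations between subunit profiles. Confirm that the shared peak lies well ahead of the monomer positions.
7. Compare peak position and the share of each subunit's signal in the complex peak between conditions, treating each culture as one replicate.

A shared early peak can be read in the usual way, as a preserved complex. Shifts that recur across the starved cultures are candidates for changes in composition or binding partners and are worth following up by co-immunoprecipitation.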